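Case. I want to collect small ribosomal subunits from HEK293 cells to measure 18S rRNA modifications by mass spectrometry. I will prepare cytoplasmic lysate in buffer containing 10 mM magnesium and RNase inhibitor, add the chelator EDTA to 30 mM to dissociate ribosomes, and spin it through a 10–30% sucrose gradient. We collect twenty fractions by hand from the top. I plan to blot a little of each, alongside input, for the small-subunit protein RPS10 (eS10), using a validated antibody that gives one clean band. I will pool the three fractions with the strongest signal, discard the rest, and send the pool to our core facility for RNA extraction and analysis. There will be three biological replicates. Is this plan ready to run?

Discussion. I am choosing fractions by a protein, but the thing I need is an RNA. That works only if RPS10 and 18S rRNA still travel together after my treatment, so I should think about how an EDTA-treated subunit differs from a native one.

Thirty millimolar EDTA comfortably exceeds the 10 mM magnesium, so incomplete dissociation does not worry me much. But the magnesium it removes also holds rRNA in its fold. The subunits loosen and sediment more slowly, and some proteins can come off. Slower sedimentation alone is harmless, since I am locating the peak rather than assuming its position. Covalent rRNA modifications should survive chelation, and I have included an RNase inhibitor.

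Protein loss is harder to dismiss. From what I know of the structure, eS10 is a small protein on the beak of the subunit's head, an exposed site that depends on local RNA folding. I cannot be sure that EDTA releases it, but it is a plausible candidate. If much of it does come off, the strongest blot signal will lie near the top of the gradient while the 18S rRNA sediments further down. I would then pool soluble protein and tRNA and throw away my sample.

Would my existing checks catch that? The clean band tells me the antibody recognises RPS10, but free and bound protein look identical on a denaturing blot. The input only shows it was present, and three replicates would repeat the same error. A peak at the very top might make me suspicious, but a smear trailing into the gradient could pass, and my rule simply takes the strongest three. The core might even return convincing modification data from tRNA.

Looking at the RNA directly costs little and works whether or not eS10 stays attached, so I am confident the plan needs that change before it runs. I will keep all twenty fractions frozen, run RNA from a little of each on a gel, and pool those richest in intact 18S with the least 28S.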